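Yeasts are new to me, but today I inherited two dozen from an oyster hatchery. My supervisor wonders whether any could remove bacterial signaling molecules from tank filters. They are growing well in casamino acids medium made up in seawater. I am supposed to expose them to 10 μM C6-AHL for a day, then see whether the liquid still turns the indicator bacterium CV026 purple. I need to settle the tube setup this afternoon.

I should grow the yeasts in their present medium, then pellet and wash them and do the C6-AHL exposure in phosphate-buffered saline. Seawater casamino acids medium can leave CV026 colorless after such an incubation even with nothing living in it. Adding signal straight to the cultures could therefore make every yeast look useful, just as it could with bacteria.

I will also incubate the same buffer and signal without yeast. That tube must produce strong purple before I credit any loss of color to a strain.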